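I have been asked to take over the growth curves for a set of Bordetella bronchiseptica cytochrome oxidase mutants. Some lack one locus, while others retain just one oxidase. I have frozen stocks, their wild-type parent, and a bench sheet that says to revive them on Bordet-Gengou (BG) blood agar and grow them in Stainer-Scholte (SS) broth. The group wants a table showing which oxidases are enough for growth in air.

What would I enter for a tube that stayed clear? I could not yet write "insufficient." The strain with only Cta1 fails in SS broth when it comes straight off BG, yet grows much like its parent when it comes off SS agar. Following the sheet could make me blame the enzyme for an effect of the previous plate.

So my first job is to pour SS agar, trying 1.5% agar and using our broth supplement. That lets the cells meet defined nutrients before they meet liquid, although nobody knows the mechanism.

I'll revive stocks on BG at 37°C, giving the slow mutant 72 hours and streaking the parent a day later. After checking hemolysis, I'll move typical colonies onto SS agar once, again at 37°C. I'll pencil in two to three days and look every morning. The parent must travel this route too, or I will confound genotype with history.

Next I need at least three starters per strain, each from its own SS colony, shaken in SS broth at 37°C. I'll dilute them to an OD600 of 0.1 (around 3.5 × 10^8 CFU/mL) and expect a plateau by about 12 to 18 hours. Alongside OD, I'll take viable counts on SS agar, or on BG with a 72-hour wait. Beyond about 30 hours, steady turbidity conceals death, which is slower than the parent's with only Cta1 and faster with only Cyo1.

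I shouldn't assume every strain needs the detour. It rests on a qualitative observation in one background, and the trouble hasn't been reported for single deletions or for Cyd1-only or Cyo1-only strains. For unfamiliar mutants, I'll seed broth equally from both agars, with parental controls. Failure from both would suggest a true defect in this broth. Growth only from SS agar would point to history, and I'd sequence that culture against its source stock to look for suppressors.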